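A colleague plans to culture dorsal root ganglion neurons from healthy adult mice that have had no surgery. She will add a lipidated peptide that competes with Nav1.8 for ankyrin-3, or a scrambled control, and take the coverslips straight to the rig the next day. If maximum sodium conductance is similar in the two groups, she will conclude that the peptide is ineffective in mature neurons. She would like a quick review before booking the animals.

The scrambled control and the readout are sound, but similar conductances would not support her conclusion. Her cells will be uninjured and unstimulated. In embryonic mouse sensory cultures, a working peptide produces no detectable conductance loss in that state, although it produces a loss of around a third following cAMP stimulation. In adult mice with a sciatic neuroma, neurons from the injured side respond without added cAMP, while those from the uninjured side do not. Her plan could easily return a negative result with an active peptide.

The main revision is to add a stimulated pair of groups. It is not established that cAMP uncovers the effect in uninjured adult neurons, so she should keep her original pair too and test this within the same cultures.

She should divide each dissociation among four sets of coverslips, giving two sets the peptide and two the scramble at 30 µM for 24 hours. One set from each treatment should then have 250 µM 8-Br-cAMP for 30 minutes at 37°C directly before recording. Those are the conditions that work in embryonic cells. She should obtain maximum conductance by whole-cell voltage clamp with 500 nM tetrodotoxin in the bath, which leaves mostly Nav1.8 current, and patch matching controls on the same day.

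Next, she should work out how far the peptide group falls below its own scrambled control, as a percentage, once for the stimulated pair and once for the unstimulated pair. She should also compare capacitances. Stimulated cells given peptide can have higher capacitance, which would make the loss per picofarad look larger than it is.

If the percentage is clearly greater with 8-Br-cAMP, her original design would have understated the peptide's activity, and she should continue with stimulation. I recommend booking the animals for the four-group version.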